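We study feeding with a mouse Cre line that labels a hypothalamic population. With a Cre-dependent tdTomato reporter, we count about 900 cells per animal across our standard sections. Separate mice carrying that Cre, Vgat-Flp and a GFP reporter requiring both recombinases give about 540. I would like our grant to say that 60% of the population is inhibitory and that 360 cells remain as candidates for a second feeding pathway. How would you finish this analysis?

Hold back both numbers. They presume that all 540 GFP cells would have appeared in the tdTomato count, yet different reporters can reveal different cells. Any outsiders would raise your percentage and hide some remaining candidates. Comparable fly intersections can collectively approach twice the parent count, but that rests on sparse evidence and predicts no particular error in mice.

1. Make the essential measurement in your tdTomato mice. Detect Vgat RNA by in situ hybridisation and calculate, per animal, Vgat-positive tdTomato cells divided by all tdTomato cells. Count the Vgat-negative tdTomato cells as your candidates.
2. Compare distribution, projections and brightness between genotypes, and check for leak in mice missing either recombinase.
3. If other transmitter intersections are available, add their counts from matched sections. Should they exceed the parent, stain for overlap, and suspect outside cells if overlap cannot explain the excess. A matching total does not establish containment.

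For now, cite each genotype's count, variability and animal number separately. Note that feeding effects obtained through the Cre/Vgat-Flp intersection could involve cells beyond the tdTomato population.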